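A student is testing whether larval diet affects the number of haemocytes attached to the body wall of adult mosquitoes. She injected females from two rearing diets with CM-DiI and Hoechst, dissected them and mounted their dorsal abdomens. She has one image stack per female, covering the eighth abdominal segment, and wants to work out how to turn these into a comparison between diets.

A labelled cell is scored when it stands out from its surroundings, so observed cells = labelled cells − obscured cells. In the thorax and first abdominal segment, dissection enlarges the last term because injured flight muscle absorbs CM-DiI. Counting there requires looking through the cuticle of an intact animal.

Segment eight is far from those muscles, so their contribution drops out, and dissected and intact counts should be similar. Her mounts will serve. She should count nucleated, labelled cells within the segment, then compare diet means with each female as one replicate.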